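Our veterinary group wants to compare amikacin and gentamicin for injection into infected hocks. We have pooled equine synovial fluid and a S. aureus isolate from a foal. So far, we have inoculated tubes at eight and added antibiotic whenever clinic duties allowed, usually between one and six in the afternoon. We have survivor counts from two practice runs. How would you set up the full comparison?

Dose both drugs at a defined aggregate size. S. aureus gathers into growing clusters in shaken synovial fluid, reaching 5–30 µm roughly 6 hours after inoculation at 10^5 CFU/ml and becoming visible at roughly 9. Your afternoon window spans both stages, so an apparent drug difference could be a size difference.

1. Run a time course in your own tubes and equine pool at 37°C and 200 rpm. Findings vary between laboratories, and some setups clump within 1–2 hours, so begin looking early. Measure SYTO 9-stained aggregates by confocal microscopy.
2. Book two dosing times. At the first, most cells should be in 5–30 µm aggregates with nothing visible. At the second, you should see clumps, which infected horse joints can also contain.
3. At each time, count spare tubes and mix the rest 1:1 with double-strength drug in the same fluid.
4. Count survivors after 24 hours. Always break up aggregates with sonication and proteinase K before plating, and confirm dispersal by Gram stain.

Call one drug generally better in this model only if it wins at both sizes.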